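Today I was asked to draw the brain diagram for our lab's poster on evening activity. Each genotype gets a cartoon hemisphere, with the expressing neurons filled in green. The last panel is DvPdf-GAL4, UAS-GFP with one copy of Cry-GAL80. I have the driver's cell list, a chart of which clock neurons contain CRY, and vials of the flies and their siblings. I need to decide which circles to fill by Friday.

I cannot just blank every CRY-containing circle. GAL80 has to bind enough GAL4 in each cell, so the outcome varies by driver and neuron, and promoter or protein maps can exaggerate the loss. For this pairing, I should blank only the fifth s-LNv and the CRY-positive LNd. The PDF-positive s-LNvs stay green, CRY notwithstanding. The CRY-negative LNds probably stay too, though that is less certain. I will image these flies beside siblings lacking GAL80, identify cells with PDF and PER staining, check their projections, and colour the panel from what I see.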